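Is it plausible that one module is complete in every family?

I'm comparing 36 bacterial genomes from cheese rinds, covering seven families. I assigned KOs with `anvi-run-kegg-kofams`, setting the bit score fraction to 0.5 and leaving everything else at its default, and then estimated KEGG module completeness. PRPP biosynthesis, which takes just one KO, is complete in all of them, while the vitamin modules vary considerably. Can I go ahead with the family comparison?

Yes, go ahead with the table you have.

A one-KO module that is complete everywhere deserves suspicion when the annotator accepts arbitrary matches to KOfam profiles that have no bit score threshold. MicrobeAnnotator v2.05 does that, so those KOs have to be removed from its output or rescored before completeness is calculated.

Your calls came from anvi'o, which skips those profiles by default. They never entered your lists, and there is nothing to remove. Your run also already recovered likely homologs that fell below existing thresholds, accepting them only where a protein's qualifying hits agreed on a single KO. You don't need a second pass.

The result also makes biological sense. PRPP is a precursor for nucleotides, histidine, and tryptophan, so nearly all bacteria carry the enzyme that makes it.

Summarize completeness by family as planned, and report the anvi'o version, the KEGG snapshot, and the fraction you set. As with any genome annotation, describe the vitamin differences as predicted capacities.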